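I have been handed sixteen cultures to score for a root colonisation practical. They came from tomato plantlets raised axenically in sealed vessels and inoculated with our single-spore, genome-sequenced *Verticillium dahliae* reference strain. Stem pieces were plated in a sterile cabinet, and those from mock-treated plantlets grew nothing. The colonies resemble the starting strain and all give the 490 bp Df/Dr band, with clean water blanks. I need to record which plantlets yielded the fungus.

I should score all sixteen cultures as recovered *V. dahliae* on the evidence already in hand.

I would hesitate over this band if I were naming unknown isolates from field plants or unsterilised compost. There, *Gibellulopsis nigrescens* could grow from the same host, pass a visual check and amplify with Df/Dr, as could certain other *Verticillium* species. I would then need to place ITS sequences among trusted references before committing to a name.

These plantlets, however, were axenic, and the only fungus put into their sealed vessels was a pure strain already identified by its genome. There was no source of a lookalike, and the empty plates from mock-treated plantlets support that. The PCR only has to show that the known organism came back out, which it does adequately alongside the matching colonies. Further sequencing would not change my scoring.

I will match each culture to its vessel number, mark the corresponding plantlet as colonised, and save the gel image with the strain identifier and control results.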